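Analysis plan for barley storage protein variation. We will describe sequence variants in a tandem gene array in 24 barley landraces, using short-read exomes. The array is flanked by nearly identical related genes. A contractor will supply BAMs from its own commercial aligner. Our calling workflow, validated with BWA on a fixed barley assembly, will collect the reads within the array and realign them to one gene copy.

Before collection, all reads from each landrace will be remapped to the whole validated assembly with our validated BWA version and options. Using the contractor's positions would let a different pipeline choose our reads, and aligning to one copy cannot retrieve any that were excluded. The resulting loss of accuracy is known in human short-read exomes at LPA KIV-2. In barley it is a risk of unknown size. With only 24 samples, one additional alignment each is affordable, so we will remap them all and call variants only from the new files.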